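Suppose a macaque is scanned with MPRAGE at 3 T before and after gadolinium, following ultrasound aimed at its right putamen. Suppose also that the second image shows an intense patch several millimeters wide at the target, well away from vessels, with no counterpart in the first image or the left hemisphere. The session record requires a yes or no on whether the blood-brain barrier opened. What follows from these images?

Start with the source of the brightness. Gadolinium shortens T1, which raises the signal on a T1-weighted image. An intact barrier keeps the agent inside vessels, whereas an open one lets it into tissue. For registered images with the same scaling, we can write approximately:

Post-contrast signal − pre-contrast signal = tissue enhancement + vascular enhancement + noise.

To infer leakage, we therefore need a difference that neither vessels nor noise can explain.

That can be hard to establish on MPRAGE when an opening in macaque deep gray matter is inconspicuous. In such cases, T1-weighted 3D turbo spin echo (T1-SPACE) can show distinct foci, possibly through darker flowing blood or greater sensitivity to slight leakage. Laboratories differ on that benefit, so it calls for a local side-by-side check.

Here, the patch is intense and new, which rules out noise and native brightness. It also lies away from vessels and has no match on the other side, leaving tissue enhancement as the explanation. The existing scans answer the question, so record that the barrier opened.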